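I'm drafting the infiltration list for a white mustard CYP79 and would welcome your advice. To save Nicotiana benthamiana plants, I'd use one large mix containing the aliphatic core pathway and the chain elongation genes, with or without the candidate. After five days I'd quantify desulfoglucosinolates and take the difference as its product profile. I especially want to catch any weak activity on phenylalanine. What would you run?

I would change both the arithmetic and the mix. Taking the difference can hide exactly the weak activity you want, because the trace of benzyl glucosinolate in leaves without a CYP79 can disappear once an active one is present. CYP79D2 has this effect and doesn't use phenylalanine, so make it your second control.

Run the candidate, CYP79D2 and no CYP79 on the aliphatic core pathway, with downstream strains and doses matched. Move chain elongation to a separate treatment, since CYP79C2's benzyl glucosinolate becomes undetectable in that larger mix, perhaps partly through lower strain doses.

Measure every product in all groups, detecting well below the roughly 1 nmol/g benzyl background, and tabulate unsubtracted values under the name of each pathway. Near background, credit the candidate with between max(0, M − B) and M, using its mean M and the no-CYP79 mean B, before sampling error and provided host production isn't raised.

If benzyl glucosinolate significantly exceeds B, conclude that the candidate increases it. If it equals B, call it unresolved and try measuring oxime formation in microsomes fed only phenylalanine.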